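When you measure isotope ratios by laser ablation against a bracketing standard, it is tempting to widen only the sample beam for more signal. This can shift the ratio. For boron in carbonates, measured on a Neoma MS/MS with a 193 nm nanosecond laser against NIST SRM612 glass, δ11B rises as the sample beam is widened beyond the glass beam. A plasma-loading model predicts a fall, so relying on it would make you misjudge the direction of the error.

One possible explanation is that wider beams make coarser aerosol. Its best rival is plasma loading that acts differently on this instrument, since a wider beam also delivers more mass. The rise appears in shallow transects as well as spots, so down-hole fractionation is unlikely.

Whichever cause is right, proceed as follows.

1. Use the same beam size, within 10 μm, and the same laser settings on sample and glass. This avoids the rise. On the Neoma MS/MS, with both beams at 50 μm or both at 80 μm, about 4.5 J/cm² and 12 Hz, expect means to agree with reference values within uncertainty. Reproducibility is typically better than 1‰ once 11B reaches about 40 mV.
2. To check your own set-up, fix the glass beam and run interleaved triplicates of a homogeneous, boron-rich carbonate standard at half, equal and double the beam area. Compare each with the accepted δ11B, because subtracting the matched-beam result makes that size look perfect by definition.
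3. For very fast-ablating samples, confirm accuracy at matched beams with a standard that ablates similarly.

Don't assume that the rise carries over to other Neoma units, other tuning, femtosecond lasers or silicates. On Neptune instruments δ11B falls instead. The spectrometer is a possible reason for the difference but not an established one, as lasers, gas flows and tuning can also differ. Running the same beam series on both with one laser would settle it. Without the MS/MS pre-cell mass filter, scattered Ca and Ar ions can also bias Faraday-cup measurements, even with matched beams.

Shrinking the sample beam to match ablated mass reduces bias for a fast-ablating carbonate pellet on a Neptune. On the Neoma MS/MS, a sample beam smaller than the glass beam gives no detectable bias, although its poorer precision could hide a small one.

Make matched beams your default. If you need more signal, enlarge both beams together up to 80 μm, and check accuracy first before going larger.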